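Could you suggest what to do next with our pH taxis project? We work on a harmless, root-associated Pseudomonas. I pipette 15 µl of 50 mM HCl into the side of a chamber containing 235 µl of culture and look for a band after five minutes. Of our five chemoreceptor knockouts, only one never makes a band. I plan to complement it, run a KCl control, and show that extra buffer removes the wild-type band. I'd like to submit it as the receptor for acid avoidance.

First, film whether that knockout flees a tiny, steady acid source while bulk pH stays constant. Use a microinjection needle with 25–100 mM HCl, starting near 0.4 picoliters per minute into 270 µl. Capture 30 frames per second from five seconds before insertion to 30 seconds after. Wild type should clear in roughly ten seconds. A motile, nonchemotactic strain should stay put, so lower the pressure if it is swept away.

Your present addition mixes to 3 mM (50 × 15 / 250) and may acidify the whole chamber, which you can check by titrating fresh and spent medium. A strain that cannot band in that environment might escape a local gradient normally. All three planned controls could succeed without revealing this.

Take at least three movies per strain and compare swimmer counts over time as percentages of baseline. Test all five knockouts and then combinations, because the actual sensors may substitute for each other. If your candidate escapes faster than wild type, consider it a possible modulator. Your present data support only a requirement for banding after bulk acid addition.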